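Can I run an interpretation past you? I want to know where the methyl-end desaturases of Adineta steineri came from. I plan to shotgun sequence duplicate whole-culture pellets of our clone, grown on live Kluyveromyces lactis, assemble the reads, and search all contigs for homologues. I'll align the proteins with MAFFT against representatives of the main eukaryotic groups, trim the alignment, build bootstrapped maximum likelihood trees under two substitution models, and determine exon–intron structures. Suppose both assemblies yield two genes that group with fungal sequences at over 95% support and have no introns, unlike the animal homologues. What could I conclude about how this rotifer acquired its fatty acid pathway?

Let's start with what is in the pellet. We have rotifers and live Kluyveromyces lactis, both in the medium and in their guts. This yeast makes linoleic and α-linolenic acids using its own Δ12 and ω3 desaturases, and very few of its genes have introns. So the food alone predicts two intronless genes of this family that group strongly with fungi.

Would there be enough yeast DNA to assemble? Roughly, a rotifer has a thousand nuclei, so about a thousand yeast cells per animal would give yeast genes coverage comparable to rotifer genes. A fed culture might hold a million yeast cells and a few hundred rotifers per millilitre, which already exceeds that ratio. Even if yeast supplied only 1% of a 20 Gb run, its roughly 11 Mb genome would get nearly twentyfold coverage. Tough cell walls may reduce recovery, but we can't count on that to exclude it, and we are searching every contig.

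Our checks don't separate the explanations. Both pellets contain the same food, while bootstraps and alternative models only tell us that the sequences are fungal, leaving open whose genome they came from. Bdelloids do carry many foreign genes, so transfer is credible, but we would need evidence placing these in rotifer chromosomes.

We therefore can't conclude anything yet about how the rotifer acquired its pathway, and the likeliest reading is that we assembled the yeast's two desaturases. First we should compare the genes and their flanks with the K. lactis genome, where near identity at the nucleotide level would settle it. If they are clearly divergent, we want long reads joining them to unmistakable rotifer genes, with matching coverage, and their presence in washed, starved animals or cleaned eggs raised on non-fungal food. Only then should we argue for horizontal transfer, with K. lactis included in the tree. Showing that the rotifer makes these fatty acids itself would also need enzyme assays or isotope labelling without the yeast.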